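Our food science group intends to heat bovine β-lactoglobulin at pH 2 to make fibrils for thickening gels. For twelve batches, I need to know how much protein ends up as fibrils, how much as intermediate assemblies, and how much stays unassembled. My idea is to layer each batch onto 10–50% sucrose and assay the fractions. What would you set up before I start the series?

Set up a pilot on one batch to find out what the bottom layer collects. With γ-synuclein I38/E110 at pH 7.5 in low salt, oligomers that escape pelleting in buffer still join fibrils in 50% sucrose, making the fibril yield look too high. Your whey protein assemblies might behave similarly.

Hold back part of the batch and centrifuge the rest, without sucrose, at 100,000g for half an hour. Assay how much stays in the supernatant. Without delay, load that supernatant and the untouched portion on separate gradients, and spin for four hours at 113,000g. Mark the zones with unheated protein and ready-made fibrils, and confirm that the fractions add up to what you loaded.

Now look at the supernatant's 50% layer. If it is empty, use direct gradients for the series, keeping the quick pelleting measurement alongside. If it holds protein, check for fibril fragments by negative-stain electron microscopy and reassess the clearing spin if they appear. In that case, pellet all twelve batches first, take the large aggregate yield from that step, and fractionate only their supernatants.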